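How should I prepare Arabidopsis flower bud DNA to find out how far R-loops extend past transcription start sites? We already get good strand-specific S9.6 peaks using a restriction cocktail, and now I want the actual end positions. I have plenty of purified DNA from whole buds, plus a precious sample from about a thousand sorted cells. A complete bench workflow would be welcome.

Change the digestion to mung bean nuclease. Your cocktail leaves flanking duplex attached, so most current edges mark restriction sites. Mung bean nuclease strips the displaced strand and cuts the hybrid–duplex junction, and hybrids remain recoverable afterward.

Don't swap in S1 just because it cuts well opposite nicks. It tends to give weaker enrichment, less faithful strand-specific maps and wrong boundaries, and shortening the incubation is no dependable cure. The same goes for dsDNase and dsDNA Fragmentase. S1 might work after optimization, but you would have to demonstrate that.

For whole buds:

1. Set up 100 µl containing your DNA and 5 U of mung bean nuclease, and hold it at 37 °C overnight. This assumes TaKaRa enzyme. When changing supplier or DNA load, titrate nearby for sharp edges without peak loss.
2. Perform a phenol-chloroform extraction.
3. Shear by sonication to approximately 250 bp.
4. Pull down with S9.6, then sequence a single-stranded DNA library.
5. Call ends where many reads begin together, because shearing contributes scattered starts.

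For the sorted cells, digest for two hours, ligate the first adapter before the pull-down, and do the extension on the beads. At your input, expect signal at roughly two thirds of reference peaks, so absence means little.

Run three controls. RNase H pretreatment should wipe out the signal. A parallel restriction library should show the same loci and strands, with the nuclease peaks generally shorter and much less often ending within 5 bp of a restriction site. Finally, make a synthetic half R-loop with a known junction, digest 10 ng with 20 U for ten minutes at 37 °C, immunoprecipitate and sequence. Reads should begin at that junction.

Be modest about precision. Support for near-single-nucleotide accuracy is limited, the restriction comparison shares any S9.6 bias, and each genomic edge averages many cells.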